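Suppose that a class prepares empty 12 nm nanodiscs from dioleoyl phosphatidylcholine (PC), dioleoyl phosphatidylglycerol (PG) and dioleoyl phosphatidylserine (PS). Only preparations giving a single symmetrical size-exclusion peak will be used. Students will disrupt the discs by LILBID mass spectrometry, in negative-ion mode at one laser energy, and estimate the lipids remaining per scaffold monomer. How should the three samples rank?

Poor assembly can distort such counts, but the size-exclusion requirement guards against it.

The samples differ in a polar group, and polar interactions strengthen when water is removed, so a ranking seems easy. Yet the strength of a possible bond says nothing about how often it is made. Where two molecules meet mainly through other surfaces, their polar groups may scarcely affect how many stay together.

In a nanodisc, the main contact is between scaffold and lipid tails. Whether this explains the behaviour remains untested, but a student who puts PS and PG above PC will overestimate their advantage and may discard good spectra as failures.

Expect a three-way tie, near twenty lipids per monomer, with the absolute value depending on the instrument. Anionic and hydrogen-bonding headgroups leave no more lipid attached. To obtain the estimate, put the peaks on a mass scale, subtract the bare scaffold's full width at half maximum from that of the lipid-bearing monomer, and divide by the lipid mass. This measures spread and is not a true mean. Disregard gaps of one or two unless replicates support them. For a visible contrast, add dimyristoyl PG, which gives about half as many, whereas dimyristoyl PC stays high.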